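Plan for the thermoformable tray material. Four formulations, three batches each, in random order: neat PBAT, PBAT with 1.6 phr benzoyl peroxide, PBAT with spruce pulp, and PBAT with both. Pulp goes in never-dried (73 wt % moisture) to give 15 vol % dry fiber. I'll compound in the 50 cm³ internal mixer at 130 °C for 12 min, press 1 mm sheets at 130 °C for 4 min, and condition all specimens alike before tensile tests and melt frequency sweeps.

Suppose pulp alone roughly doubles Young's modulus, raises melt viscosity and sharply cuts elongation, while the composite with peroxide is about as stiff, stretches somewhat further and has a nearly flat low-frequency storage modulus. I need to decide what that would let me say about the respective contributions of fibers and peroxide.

I could say that the fibers supply the stiffness, thicken the melt and cost ductility, while peroxide recovers some elongation and promotes a melt network without adding appreciable room-temperature stiffness.

The modulus doubles without peroxide and goes no higher with it. That makes sense, because stiff fibers carry load, whereas sparse cross-links add little to a semicrystalline solid. In the melt, those same links prevent chains from relaxing, which flattens the low-frequency storage modulus. Benzoyl peroxide has a half-life of roughly a minute or two at 130 °C, so it should largely react during mixing, even allowing for cooling as the water evaporates.

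Fiber contacts can also flatten that curve, but my design covers this. The pulp-only sweep gives the fiber contribution, and peroxide-only against neat PBAT shows what the matrix reaction does alone. I'll judge both against batch scatter.

The extra elongation is consistent with better fiber bonding, although these tests cannot separate grafting from changes in the matrix. I'll describe the outcome as fiber reinforcement plus peroxide-induced network formation.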